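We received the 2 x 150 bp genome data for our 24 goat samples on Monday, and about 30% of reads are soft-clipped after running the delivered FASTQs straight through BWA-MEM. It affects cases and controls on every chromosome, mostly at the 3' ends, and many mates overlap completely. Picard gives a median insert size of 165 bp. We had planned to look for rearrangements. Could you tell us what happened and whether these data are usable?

This is almost certainly adapter read-through from short library inserts. Whenever an insert is under 150 bp, the sequencer continues into the adapter, which BWA-MEM soft-clips. With a median of 165 bp, that could easily affect 30% of reads. The data should be usable after trimming, though with reduced sensitivity for rearrangements.

I would proceed as follows:

1. Confirm it with FastQC on a few raw files. Adapter content should climb toward the 3' end, and the clipped tails should share the same sequence at unrelated loci.
2. Run fastp in paired mode with --detect_adapter_for_pe and a minimum length of about 50. Enable poly-G trimming for NovaSeq or NextSeq data, and leave overlapping mates unmerged, since callers expect pairs.
3. Realign one sample and mark duplicates before processing the rest. Clipping should fall to a few percent. If it stays high and the tails map elsewhere, ask the provider about chimeras from library preparation.
4. Measure usable depth with mosdepth in its default mode, which counts overlapping mates once. A 165 bp insert gives only 165 unique bases from 300 sequenced, so a nominal 30x may be nearer 16x.
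5. Call variants with Manta or GRIDSS, which use split reads and local assembly, and add CNVpytor for large copy number changes. Compare insert size and depth between cases and controls so that library differences don't become false associations.
6. Inspect candidates in IGV and confirm the important ones by junction PCR.

With around 15x or more remaining, you have a reasonable screen for deletions, duplications and other breakpoints in unique sequence. Inversions and translocations with breakpoints in repeats will suffer most, because short fragments rarely span them, so a negative result won't exclude one.

Send the provider the insert size distributions now. If you specified the usual 350 to 500 bp, ask for new libraries, since resequencing these won't lengthen the inserts. If balanced rearrangements are your main target, put any extra money into long reads for two or three cases and a control.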